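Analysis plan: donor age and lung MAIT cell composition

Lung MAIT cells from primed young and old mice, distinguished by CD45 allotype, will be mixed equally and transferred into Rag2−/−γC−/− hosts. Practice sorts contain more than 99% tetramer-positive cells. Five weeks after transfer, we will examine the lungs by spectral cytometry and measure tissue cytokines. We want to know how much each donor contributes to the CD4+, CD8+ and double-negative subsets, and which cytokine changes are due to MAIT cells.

A MAIT graft that expands after a short, early course of anti-CD4 and anti-CD8 still contains all three subsets in roughly normal proportions. Its eventual frequency changes little, whereas conventional T cells become undetectable. Expression of the antibody targets is therefore a poor reason to withhold treatment. Relying on the sort would let rare contaminants grow to around a tenth of T cells in a fortnight, confounding the cytokine measurements.

We will proceed as follows.

1. Seven days after donor priming, we will sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ lung cells and record the subset split for each age.
2. Each host will receive a total of 10^5 cells intravenously.
3. We will administer 0.1 mg of each antibody intraperitoneally on day 2, repeat this on day 5 or 6, and give no further doses.
4. No sampling will occur during the first two weeks, while the population stabilises.
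5. Hosts given antibodies without cells will provide the cytokine baseline.

A pilot will compare treated and untreated recipients to confirm that tetramer-negative T cells disappear. We will report absolute MAIT counts alongside percentages, because removing contaminants raises the MAIT share even when their number is constant.

All three subsets remain planned endpoints, and treated grafts will not be described as double-negative. For each donor age, we will compare the split with both the input and untreated recipients. If a coreceptor signal is absent, we will exclude masking by residual antibody before recording a loss.

Support for subset preservation is descriptive and confined to lung cells, and its mechanism is unknown. Modest shifts or temporary depletion remain possible, so the pilot must also check whether treatment affects the two ages differently. Any change in antibody clone, dose, duration, tissue or host, or any earlier harvest, will require fresh validation.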